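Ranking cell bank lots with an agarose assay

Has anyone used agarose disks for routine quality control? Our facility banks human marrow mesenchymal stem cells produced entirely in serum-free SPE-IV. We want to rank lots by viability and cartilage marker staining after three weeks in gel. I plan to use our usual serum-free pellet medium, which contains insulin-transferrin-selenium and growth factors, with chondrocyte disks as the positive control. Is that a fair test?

Accepted answer: You could end up rejecting good lots. Serum-free-expanded marrow cells may die in agarose on ordinary pellet medium while your chondrocyte control passes. Make each 100 mL of induction medium with 5 mL of SPE-IV, and use that mixture from embedding until harvest. It sustains the cells without preventing chondrogenesis. This dose has little independent backing, so before ranking anything, split one lot between supplemented and plain medium. After roughly ten days, compare live and dead cells directly in the gels, as digestion may cause additional deaths.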